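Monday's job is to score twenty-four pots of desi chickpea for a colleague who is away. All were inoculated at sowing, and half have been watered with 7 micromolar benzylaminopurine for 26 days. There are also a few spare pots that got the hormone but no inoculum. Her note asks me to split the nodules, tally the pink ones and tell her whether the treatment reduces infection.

That tally could miss the reduction she is after. Chickpeas treated this long can carry pseudonodules with pink centres, and even peripheral vascular bundles, but no rhizobia. I will count everything, cut central sections regardless of colour, and stain them with 0.05% toluidine blue at pH 4.4. A pink structure enters my infected column only if its large central cells are dark purple inside, since stained walls do not qualify. There is little evidence on how general this pinkness is, so I will start by comparing the spare pots with her untreated, inoculated plants.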